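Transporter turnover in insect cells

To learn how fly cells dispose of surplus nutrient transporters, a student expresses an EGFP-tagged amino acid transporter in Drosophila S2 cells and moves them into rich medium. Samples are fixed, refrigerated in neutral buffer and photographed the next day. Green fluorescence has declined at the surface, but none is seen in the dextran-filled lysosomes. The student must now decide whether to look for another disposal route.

These images cannot yet exclude the lysosome. At pH 4.5–5, EGFP loses over nine-tenths of its fluorescence, and it can stay dark even after fixation and neutral storage. The membranes should be permeabilized at neutral pH before another route is proposed.

Give cells fixable dextran for one hour, followed by a six-hour chase. Include untransfected cells and cells kept in the original medium. Fix duplicate dishes for 15 minutes in 4% paraformaldehyde, then expose one to 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Photograph both in neutral buffer at the same settings, and compare green intensity above background inside dextran-positive structures.

A gain reveals tag that had been delivered but hidden. If there is none, record it as not detected after permeabilization, and try transporter antibodies and lysosomal protease inhibitors, because digested EGFP cannot recover.

Support for this effect is narrow, and lingering acid has not been established as its cause. The untreated duplicate is therefore needed to tell whether it applies to fly cells.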